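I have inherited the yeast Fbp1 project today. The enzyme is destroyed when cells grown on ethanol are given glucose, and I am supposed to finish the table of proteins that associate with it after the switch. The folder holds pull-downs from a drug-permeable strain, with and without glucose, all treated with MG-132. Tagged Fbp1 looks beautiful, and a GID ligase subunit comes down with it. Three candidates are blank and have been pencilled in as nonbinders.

I cannot ink those in yet, because every blank came from cells with blocked proteasomes. That treatment can loosen one partner while leaving more bait and more of another partner on the beads. So the GID band does not settle it. Having drug in both cultures is no comfort either, as it might flatten the glucose response I am after.

I know of only slender evidence for this, from human cells, so I will test it here. First I need a glucose time course without MG-132, probing pull-downs for Fbp1 and partners. I will take an early point that shows binding, tolerate some Fbp1 loss, and grow bigger cultures to compensate.

Then I will process four cultures together: no addition, glucose, drug, and both. If I must cut back, the drug cultures go. I will lyse cold with protease inhibitors and use glucose-treated extract for control IgG. For each candidate, I will subtract background and divide by precipitated Fbp1. For now, all three entries will read "not seen in MG-132-treated cells; retest pending."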